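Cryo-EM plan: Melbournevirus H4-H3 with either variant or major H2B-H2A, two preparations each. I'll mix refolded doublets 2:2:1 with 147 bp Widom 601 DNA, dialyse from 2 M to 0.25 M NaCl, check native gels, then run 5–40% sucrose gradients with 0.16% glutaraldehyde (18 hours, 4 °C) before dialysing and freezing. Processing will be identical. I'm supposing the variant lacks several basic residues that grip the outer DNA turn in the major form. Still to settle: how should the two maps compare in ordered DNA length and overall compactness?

Let's start with what a map shows: DNA that sits in the same place across particles. If we remove basic residues gripping the outer turn, those arms move and average away, although all 147 bp remain. If the residues made no difference, we would see matching DNA endpoints.

Could 601 impose the same shape on both? It positions the DNA and favours bending, but holding the outer turn still takes histone contacts, and even canonical nucleosomes unwrap on it. It may influence absolute wrapping, but is unlikely to erase this difference.

Could glutaraldehyde hide it? It mainly links protein lysines and fixes DNA inefficiently, so it may tighten the core but should not replace the missing grip. Conversely, losing an H2B-H2A doublet would mimic unwrapping, but we would see that as absent protein density, helped by the gels and gradients.

So we should expect the variant to show less ordered DNA and a more open, less compact particle, with the central H4-H3 region largely preserved. As a rough estimate, we would lose a few tens of base pairs from the ends, leaving something like 90–110 bp against 120–130 bp for the major form. We can run the plan as written, comparing maps at matched resolution and contour with both H2B-H2A copies present.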